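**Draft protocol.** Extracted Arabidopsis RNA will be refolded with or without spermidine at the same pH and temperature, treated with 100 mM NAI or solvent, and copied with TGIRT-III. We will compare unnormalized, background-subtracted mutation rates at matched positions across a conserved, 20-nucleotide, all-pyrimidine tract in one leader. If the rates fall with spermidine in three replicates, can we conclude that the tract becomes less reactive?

**Comments.** Interpreting a low signal is risky when an assay responds feebly to some of the things being measured. With NAI and TGIRT-III, normally responsive adenine can give the smallest mutation increase and so pass for paired.

That may well happen elsewhere in these libraries. To affect your answer, however, adenines would have to enter the calculation. Your tract has none, and no normalization factor brings them in. A consistent fall would support your conclusion, so proceed as drafted.

1. Keep positions with at least 1,000 reads in every library.
2. Subtract each condition's solvent rate.
3. Compare matched positions across the whole tract, and report the change for each replicate.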